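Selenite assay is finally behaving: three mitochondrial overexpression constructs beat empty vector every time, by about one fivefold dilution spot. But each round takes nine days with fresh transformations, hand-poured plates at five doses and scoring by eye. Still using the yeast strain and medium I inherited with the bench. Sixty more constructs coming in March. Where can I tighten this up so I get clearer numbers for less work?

I'd move to 96-well liquid growth curves, started from frozen transformants. One fivefold spot is about the resolution limit of a spot test, whereas a plate reader gives you continuous numbers in two days.

First, check the strain and medium, since they may set the size of your effect. S288C derivatives such as BY4741 form petites readily and have defective HAP1, a regulator of respiratory genes. Don't switch just for that, since a mild mitochondrial weakness can make rescue visible where a robust host shows none, perhaps because it has capacity to spare. That may not hold for selenite, so run your three hits and empty vector in your strain and one of opposite HAP1 status (W303 has a working copy), and keep whichever separates them best. Avoid sensitizing further with antioxidant mutants such as sod2Δ, which can erase or reverse rescue.

Glucose represses respiration, and sulfate, methionine and phosphate levels can affect selenite toxicity. You can include a glycerol/ethanol version of your medium in that pilot, but it may change which target limits growth. If your promoter is GAL, stay with galactose.

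Transform once in plate format and freeze three independent colonies per construct in 15% glycerol. For each run, grow selective precultures, dilute to OD600 0.05 in 150 to 200 µL, and read every 15 minutes at 30°C with shaking. Start with a twofold selenite series, because agar doses won't transfer directly. Then screen at zero and two doses that inhibit empty vector by roughly 50 and 80%. Sixty constructs in triplicate take about eleven plates, with the edges filled with medium and empty vector and a known hit on each.

Score area under the curve relative to each clone's untreated growth, which corrects for the cost of overexpression. Selenite can be reduced to red elemental selenium and inflate OD, so look for red wells and confirm that your three hits reproduce before March. Save full dose curves and spots for new hits.

If reader time is short, incubate the plates elsewhere and take one endpoint before the controls saturate. If the effect only appears on agar, pin the frozen array onto two doses poured in one batch and measure growth from scans.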